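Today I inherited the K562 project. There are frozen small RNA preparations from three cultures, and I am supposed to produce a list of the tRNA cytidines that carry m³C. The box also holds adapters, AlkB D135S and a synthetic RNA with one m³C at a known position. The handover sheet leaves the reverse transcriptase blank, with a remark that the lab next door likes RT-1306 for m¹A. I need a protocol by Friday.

The blank matters most, because I need an enzyme that both passes m³C and miscopies it. Borrowing RT-1306 is tempting, but it was evolved for a different base. HIV-1 RT's general sloppiness is no guide either. I'll use ProtoScript II. Despite its M-MuLV ancestry, it tends to stop less at m³C than HIV-1 RT and to mutate slightly more than either HIV enzyme.

First I'll add the synthetic RNA, then ligate the 3′ adapter. About two-thirds gets AlkB D135S for two hours at 25 °C, and the remainder becomes untreated replicates.

Reverse transcription needs the supplied buffer, 1 mM dNTPs and 10 mM DTT for an hour at 42 °C. For tRNA I'll continue for 16 hours at 35 °C, though that step's benefit is unproven. The second adapter goes onto the cDNA so that I retain stalled products.

I'll sort spike-in reads into those stopping before the site, those stopping just after copying it, and those reading through. My score is mutated read-through reads divided by all reads reaching the site, stops included. Support for the ranking is narrow, covering one sequence context with possibly too little magnesium for the HIV enzymes, so I can use this score to test alternatives.

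For every cytidine, I'll compute non-C calls over coverage, expecting mostly T. AlkB sensitivity is 1 − (treated rate / untreated rate). My starting minimums are 20 reads, 20% mutation and 50% sensitivity, which I'll tune against unmodified cytidines and replicate agreement.

Position 32 of serine and threonine tRNAs should stand out, then fade with AlkB. If the spike-in keeps some signal, that could be m³U formed during deprotection. I'll label unfamiliar sites as candidates pending independent confirmation, and I won't equate mutation rate with the fraction methylated without calibration.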